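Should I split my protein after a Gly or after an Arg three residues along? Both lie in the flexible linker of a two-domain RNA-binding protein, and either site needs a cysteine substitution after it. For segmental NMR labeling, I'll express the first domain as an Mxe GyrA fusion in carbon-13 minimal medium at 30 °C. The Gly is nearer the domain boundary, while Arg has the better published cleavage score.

That score describes one stage of a process in which you pay for everything at the start. Overall yield is the product of all the stages, and a property that helps a late one can hurt an early one. In particular, a bond that is easy to cut may be hard to keep.

You pay in labeled glucose for every fusion molecule, including those that hydrolyze before harvest and can never ligate. With Arg, Lys or Gln at your temperature, that can be 40–50%, depending on the surrounding residues. The better score could therefore waste almost half your isotope.

Split after the Gly. In flexible linkers it can keep premature cleavage below about 10%, and its supposed resistance to thiolysis needn't prevent a good yield. The supporting evidence is narrow and other labs' results vary, so keep Arg as a fallback and rehearse without label.

Grow the pilot at 25 °C for about six hours after induction, and quantify fusion and free intein on a thiol-free gel, allowing for their different masses. Release the fragment with 200 mM MESNA in well-buffered HEPES, pH 7.4, for 12 hours or more at room temperature. Buy the isotope once a trial ligation, as close to 1 mM as you can get, gives enough product.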